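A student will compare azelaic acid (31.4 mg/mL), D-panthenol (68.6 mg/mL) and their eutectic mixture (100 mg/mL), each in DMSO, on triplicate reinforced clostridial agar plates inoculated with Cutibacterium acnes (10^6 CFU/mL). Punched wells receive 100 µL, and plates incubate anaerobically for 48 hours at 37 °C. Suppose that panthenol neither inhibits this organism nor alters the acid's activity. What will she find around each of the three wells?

In a well diffusion assay, each solute spreads into the agar, and the lawn fails to grow wherever the concentration stays inhibitory for long enough. Zone size therefore depends on the dose, its diffusion and the organism's sensitivity. A eutectic has distinctive melting behaviour, but once dissolved and diluted into watery agar, its components diffuse essentially separately. The mixture here corresponds to 31.4 mg/mL acid plus 68.6 mg/mL panthenol, so both acid-containing wells deliver 3.14 mg of azelaic acid.

Could the DMSO itself clear the lawn? It would have to remain at several percent or more while this slow organism grows. It diffuses readily, however, and within the first day 100 µL spreads through several millilitres of agar, falling to roughly 2 to 3% near the well. Any solvent effect should be confined to the rim, and it is shared by all three wells.

She should therefore find growth up to, or very nearly up to, the panthenol well, and inhibition zones of about equal diameter around the azelaic acid and eutectic wells. Those zones will probably be modest, because azelaic acid is a weak antibacterial whose activity depends on pH, and their exact size cannot be predicted from these details. Across the triplicates, the mixture and the acid alone should differ only by ordinary plate-to-plate variation.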